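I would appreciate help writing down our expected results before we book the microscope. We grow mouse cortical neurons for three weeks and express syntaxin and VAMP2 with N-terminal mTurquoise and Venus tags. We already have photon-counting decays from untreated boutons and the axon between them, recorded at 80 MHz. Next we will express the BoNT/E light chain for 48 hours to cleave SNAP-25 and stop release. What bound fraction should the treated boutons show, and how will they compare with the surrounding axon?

A quick prediction of zero would be too low by about 15 percentage points, and would make successful cleavage look like a failure. FRET needs only two labelled proteins close together. Without intact SNAP-25, post-fusion cis complexes and the shaft signal nearly disappear, but syntaxin and VAMP2 stay associated in boutons. Your treated boutons should remain hotspots.

1. Fit each decay with two exponentials, near 0.5 and 3.5 ns. Unless your software models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), with T = 12.5 ns and τ that component's lifetime. The bound fraction, A1, is the fast amplitude divided by the sum of both.
2. Calibrate acceptor expression by immunostaining and compare cells at matched, near-endogenous levels, since A1 rises roughly linearly with acceptor.
3. For every untreated bouton, calculate A1(bouton) − A1(adjacent shaft), choosing shaft without docked vesicles. Provided cis complexes have equilibrated along the axon, they cancel, leaving the trans pool. Expect roughly 10–14%.
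4. Cross-check with C-terminally tagged syntaxin and VAMP2, which report only cis complexes. Boutons and shafts should read alike, and your total minus this value should agree with step 3.
5. Predict treated boutons at the step 3 difference plus several points for this pair, so around 15%, with shafts near background. This is the expectation to write down.
6. Confirm cleavage through loss of intact SNAP-25 staining and disappearance of the shaft or cis signal. Test for crowding with a syntaxin/syntaxin pair, which should show negligible binding.

Do not use the treated boutons as a zero or interpret their signal as release readiness. Binary complexes promoted by the active zone are the likely explanation, but that is an inference, and tethering could contribute. Remeasure the size in your cultures, and keep the full 48 hours, because cis complexes may linger after an acute block.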